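A fluorescent reporter is meant to tell yeast biologists how strongly a gene is switched on. Mating pheromone complicates the job because, by an unknown mechanism, it can increase reporter protein per cell even when the controlling switch is unresponsive. Brighter cells may thus suggest regulation where none exists.

Counting dormant malaria parasites in liver cells is meant to reveal whether a drug kills them. Yet the count drops only when damaged parasites are removed, and it often rebounds at toxic doses, possibly because sick cells cannot remove them. Each experiment applies something that appears to affect the means of observation along with its subject.

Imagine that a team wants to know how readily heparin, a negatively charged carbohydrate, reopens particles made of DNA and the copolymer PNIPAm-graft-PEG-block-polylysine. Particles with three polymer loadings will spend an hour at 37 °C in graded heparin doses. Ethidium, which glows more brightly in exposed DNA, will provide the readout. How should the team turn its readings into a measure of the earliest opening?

Here too, an experimental ingredient has access to the means of observation. As pheromone acts on reporter abundance, polymer acts on dye brightness, though the effect is downward: these copolymers can quench ethidium by approximately 25% without DNA. The first light from exposed DNA might merely restore the reading to that of dye alone, and opening particles would be scored as sealed.

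Lowering the dose, as malaria screeners can, would change the particles under study. The team should instead give every polymer concentration a DNA-free twin with the same dye, buffer and warm incubation. The twins need matching heparin too, since it might alter quenching. Subtract each twin from its sample, and express the difference as a percentage of free DNA's signal above dye alone. Because bound and free polymer may quench differently, treat that percentage as an approximate measure of dye accessibility.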